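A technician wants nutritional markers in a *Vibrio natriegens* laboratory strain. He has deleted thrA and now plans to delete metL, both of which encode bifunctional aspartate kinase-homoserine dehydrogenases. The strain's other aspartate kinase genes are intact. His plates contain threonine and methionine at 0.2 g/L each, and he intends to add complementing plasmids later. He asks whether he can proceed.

A quick verdict that this deletion needs prior complementation would confuse losing two kinases with losing them all.

**1. When must a complementing gene go in first?**

It should precede any deletion that ends diaminopimelate (DAP) synthesis in *V. natriegens*, because feeding DAP does not seem to rescue that loss.

**2. Does that happen here?**

No. The remaining kinases keep supplying the DAP pathway, and the added threonine and methionine cover the mutant's requirements.

**3. What should he do?**

He should delete metL on his supplemented plates, confirm the genotype and introduce the plasmids afterwards, as planned.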